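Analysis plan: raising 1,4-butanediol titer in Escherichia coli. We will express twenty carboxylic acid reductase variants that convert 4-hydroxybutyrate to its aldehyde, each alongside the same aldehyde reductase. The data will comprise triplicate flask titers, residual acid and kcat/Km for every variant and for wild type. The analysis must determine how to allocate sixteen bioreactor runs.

Reserve six runs to test reduced reductase activity before ranking any variants. These will be duplicate batches of wild type, wild type under a weaker promoter, and a variant with low kcat/Km whose flask titer matches wild type within scatter. Final butanediol titer will be the main outcome, supported by time courses of product, acid, biomass and chemically trapped aldehyde.

Sorting by kinetics or conversion risks excluding the best producer. In Corynebacterium glutamicum making 1,5-pentanediol, the reductase variant MAP1040 M296E is about tenfold less efficient than wild type and leaves acid in flasks, yet its batch titer is roughly 50% higher, probably because less toxic aldehyde accumulates. Our E. coli pathway might behave similarly.

If neither low-activity strain exceeds wild type, we will favor the faster enzyme and examine the aldehyde reductase. If both do, we will choose further candidates across the kcat/Km range, including a slow one, requiring maintained flask titer and disregarding residual acid. In either case, we will hold back two runs and adopt the batch winner only after fed-batch confirmation.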